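In the ferrous oxidation–xylenol orange (FOX) assay, the signal from a given amount of hydroperoxide depends on the sample's buffer and pH, even when the reagent's acid is in large excess. With 440 mM perchloric acid in the reagent, the same concentration gives about twice the signal in 100 mM Tris–HCl at pH 10 as at pH 8.

The excess acid makes it tempting to use one standard curve for every sample. But a shared curve turns differences in assay response into apparent differences in enzyme activity. Within a buffer, it tends to favor higher pH and can shift the apparent optimum. Replicates cannot reveal this bias, because they all share it.

One untested explanation is that chloride from adjusting the buffer with HCl binds iron and weakens the color. Small differences in final acidity could also be responsible. The steps below apply in either case.

If you compare activities across buffers or pH values, run this check first.

1. Freshly dilute one hydroperoxide, ideally your enzyme's product, to the same concentration in every buffer at every pH, in triplicate. Signals must be well above the blank and within the linear range.
2. Assay with one reagent batch and subtract each buffer's own blank.
3. If the signals match your calibration buffer's within acceptable error, one blank-corrected curve serves for those buffers, that reagent and that hydroperoxide. Otherwise, recalibrate.

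The first thing to try is a separate standard curve for every buffer at every pH. Prepare standards in the same buffer batch and concentration as your reactions, fit only the linear region, and convert each sample with its matching curve.

The effect is established for cumene hydroperoxide in 100 mM citrate, Bis–Tris and Tris–HCl, across pH 3–10 and with 110–660 mM perchloric acid. At 440 mM acid, the signal rises with pH by only about a fifth within citrate or Bis–Tris. The conventional 110 mM reagent still gives about a 1.5-fold difference in Tris, although citrate at pH 4 and 5 reads alike. Across different buffers, pH alone cannot predict a correction. Other buffers, hydroperoxides and reagent acids need the check too.

One curve is right when samples and standards share a buffer batch, pH and hydroperoxide. A clear positive against a no-enzyme control in the same buffer needs no curve. When your comparison spans buffers or pH values, run the check and calibrate separately wherever responses differ.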